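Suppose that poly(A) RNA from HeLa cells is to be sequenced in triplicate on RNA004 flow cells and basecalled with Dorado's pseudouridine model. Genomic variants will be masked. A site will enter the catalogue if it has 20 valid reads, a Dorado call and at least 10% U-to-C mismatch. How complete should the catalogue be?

One entry requirement asks the instrument to make a mistake. Such evidence lasts only as long as the weakness behind it, so a more accurate instrument can fail the test even when the target is present.

Here the mistake is reading pseudouridine as C, which was characteristic of the older RNA002 chemistry. RNA004 basecalling can largely remove it. A fully modified site may show just a few percent mismatch while Dorado reports about 90% occupancy or more. The catalogue may therefore omit many real sites, including heavily modified ones.

Drop the mismatch requirement, and do not count C calls as modified. Sequence unmodified in vitro transcribed RNA with the same model and thresholds, and find the false-positive rate for the 9-mer centred on each site. Subtract this from Dorado's modified fraction, keeping sites that reach 20%. Thus 12 modified reads out of 40, with a 2% background, would score 28% and pass. Reserve high confidence for sites with independent support. Because laboratories' results are mixed, check how much miscalling remains in your own setup using matched modified and unmodified oligonucleotides.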